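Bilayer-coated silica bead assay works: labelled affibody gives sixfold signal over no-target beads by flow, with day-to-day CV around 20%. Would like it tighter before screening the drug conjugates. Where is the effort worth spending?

My best bet is variation in the bead coating, especially target density. To check, run three independent coatings in triplicate on one day, then restain them the next. Scatter between coatings implicates preparation, scatter within triplicates implicates handling, and a shared shift suggests staining, ageing or the cytometer.

- For coating, use aliquots of one lipid and target mix, keep vesicles in excess, and count the beads.
- For handling, fix the time from wash to reading and keep beads submerged, since air strips bilayers.
- For staining and readout, use single-use affibody aliquots, singlet medians and daily calibration beads.

Whatever you find, subtract the no-target signal and normalise to unconjugated affibody on every plate. That alone may get you near 10%. Otherwise, compare conjugates side by side on one bead batch.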